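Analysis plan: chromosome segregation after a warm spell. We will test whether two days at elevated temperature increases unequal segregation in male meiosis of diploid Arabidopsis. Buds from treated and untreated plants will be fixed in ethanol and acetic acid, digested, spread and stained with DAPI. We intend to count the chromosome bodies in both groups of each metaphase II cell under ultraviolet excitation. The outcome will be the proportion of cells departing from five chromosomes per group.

Choice of stage. Cells this young would be a concern if the outcome were based on green foci. From meiosis until the mid-uninucleate microspore stage, Arabidopsis male cells typically display one native green spot that can pass for GFP. A count based on WOX2-driven CENH3-GFP is therefore better attempted in late uninucleate spores, where it runs a little low. Experience varies among laboratories, so anyone using that assay should verify the window with identically imaged nontransgenic and diploid reporter plants.

Our outcome rests on DAPI-stained chromosome bodies. No green signal enters the count, so there is no reason to wait for a later stage or add a reporter control.

Scoring and comparison. Slides will be coded to conceal treatment. Cells will be eligible if they are intact and the chromosomes in both groups can be resolved. A 5:5 arrangement will be classed as balanced, with unequal groups and stray chromosomes recorded separately. We will count directly at metaphase II and compare treatments by binomial regression, with plant as a random effect.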